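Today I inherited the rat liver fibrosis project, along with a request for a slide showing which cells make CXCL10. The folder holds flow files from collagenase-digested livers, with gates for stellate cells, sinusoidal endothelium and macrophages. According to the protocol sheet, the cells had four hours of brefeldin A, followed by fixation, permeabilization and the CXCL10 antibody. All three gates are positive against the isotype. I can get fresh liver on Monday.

CXCL10 binds heparan sulfate, and I see no tube in which its antibody met intact cells. These files therefore combine protein inside each cell with anything picked up on its exterior. The endothelium could simply be displaying chemokine made next door. That coating would survive brefeldin A and stain specifically, so the isotype doesn't reassure me.

I know of this problem mainly for CXCL12 in one mouse tumor, so I should test whether it applies here. On Monday I'll halve each digest, staining one half cold before fixing and permeabilizing, and the other afterward. I'll hold antibody concentration and settings constant and correct each half's medians with its own background control. Total less surface will give me an internal estimate per gate, though only a loose one given fixation effects.

I'll also sort all three populations for Cxcl10 qPCR, especially as macrophages and sinusoidal endothelium endocytose so readily. Hepatocytes need checking before I name a main source. Until RNA and internal protein agree, my slide will say "stained positive, with surface-bound protein not excluded."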